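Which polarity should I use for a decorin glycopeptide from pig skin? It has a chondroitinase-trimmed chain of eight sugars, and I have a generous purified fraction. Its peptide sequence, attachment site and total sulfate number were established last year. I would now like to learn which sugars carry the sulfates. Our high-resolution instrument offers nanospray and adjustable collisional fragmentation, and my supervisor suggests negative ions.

Use negative mode, as your supervisor suggests. It is a poor use of time when you need to identify scarce glycopeptides and count their sulfates, because it sequences peptides badly. Gentle positive mode can do both of those jobs, since extensive sulfate loss occurs in HCD and appears limited in the source.

You already have the peptide and the count. Positions require fragments that keep their sulfates, and deprotonated ions give you a better chance of obtaining them.

1. Desalt the fraction and infuse it in aqueous methanol, using a low, stable spray voltage with added source fragmentation turned off.

2. Find the intact ion in MS1. For your octasaccharide, M = peptide + 1372.3924 + 79.9568s, where s is the known sulfate count. Include any other modifications, and expect peaks at (M − 1.00728z)/z for charge z.

3. Isolate a high charge state, ideally with at least as many charges as sulfates. Sulfate groups that remain protonated are lost more readily. Exchanging remaining acidic protons for sodium can also help.

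4. Begin at low collision energy and increase it gradually, averaging high-resolution spectra at each setting. Favor settings that cleave glycosidic bonds with little loss of 79.9568 Da.

5. Assign fragment ladders from both ends of the glycan. An increment of 203.0794 Da indicates GalNAc, while 283.0362 Da indicates sulfated GalNAc. Check that complementary fragments add up to the known sulfate total.

6. Examine fragments containing xylose for phosphate, which adds 79.9663 Da and can imitate sulfate.

7. Repeat the settings on a standard with known sulfate positions to see how much loss your instrument causes.

Report a position only where sulfate-retaining fragments support it. Your fraction may contain positional isomers, and distinguishing 4-sulfate from 6-sulfate generally needs further diagnostic fragments or disaccharide analysis against standards.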